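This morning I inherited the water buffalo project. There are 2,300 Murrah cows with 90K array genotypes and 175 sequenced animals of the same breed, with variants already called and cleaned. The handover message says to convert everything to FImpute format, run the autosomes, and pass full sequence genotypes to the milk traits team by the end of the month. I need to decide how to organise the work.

I should map variant density against marker density before converting anything. A short stretch with a glut of sequence variants and almost no array coverage can bring down a whole FImpute chromosome, and hunting for it through repeated crashes could eat my month. The cleaning won't have protected me, since calls from duplicated or highly polymorphic DNA can look perfectly good.

First I'll make a table with one row per non-overlapping megabase, giving both counts and their ratios to the chromosome median. Rows low in markers get a flag, and those also high in variants go to the top. I have no proven cutoff, and a flag only means a risk. The troublesome coordinates known for sheep are no use in buffalo, so I need my own table.

Next I'll launch the jobs with the flagged rows still included. If one dies, I'll strip its top-ranked block from the reference, the cows' genotypes and the map, rebuild consecutive marker indices, and try again. Only after that will I suspect memory.

Finished jobs need checking as well, because a few bad megabases barely move a chromosome mean. I'll make five sets of 35 sequenced animals. Each set in turn leaves the reference, keeps only its array sites, and gets imputed. Then I'll plot the average correlation between real and imputed genotypes for each row.

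If cluster time permits, Eagle and Minimac3 are my alternative. I'd expect similar calls and slightly better dosages, with the difficult stretches still difficult. I would begin by retaining R² above 0.4, then tune that by plotting validation accuracy across R² classes. The discards must be saved, since this can remove over half of the missense variants.

The milk team will get my table with the genotypes. It will label deleted intervals as untested and warn against believing associations wherever the correlation is below about 0.7.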